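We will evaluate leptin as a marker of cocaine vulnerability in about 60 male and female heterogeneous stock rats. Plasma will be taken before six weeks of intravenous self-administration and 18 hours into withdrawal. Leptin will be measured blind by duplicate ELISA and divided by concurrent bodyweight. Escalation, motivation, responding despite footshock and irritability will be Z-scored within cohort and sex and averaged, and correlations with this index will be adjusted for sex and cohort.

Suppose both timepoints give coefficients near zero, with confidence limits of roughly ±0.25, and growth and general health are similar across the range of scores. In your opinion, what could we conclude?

Let's start with what differs between high- and low-scoring rats besides vulnerability, and whether it could hide a relationship. We are dividing leptin by bodyweight, which does not perfectly cancel body size, because leptin follows fat mass. If heavy cocaine users lost weight, both numerator and denominator would move. But growth and health are similar across scores, and the first sample precedes any cocaine, so we have little reason to think that the denominator erased an association twice.

Next we have sex and cohort. Males and females differ in weight and body composition, and cohorts may differ in assay calibration. We have standardised behaviour within those groups and also adjusted the correlations for them, so their average offsets come out of both variables. Opposite slopes in the two sexes could still cancel, but they would need to be similar in size, and nothing here suggests that.

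Then we can ask about noise, since recent feeding moves leptin and our behavioural index is imperfect. If each measure had a reliability of roughly 0.8, a true correlation of 0.5 would appear as about 0.4, still well outside our interval. Reliabilities would have to fall to about 0.5 just to bring it to the edge. Ordinary noise could therefore conceal a weak relationship, but hardly a strong one.

We can conclude that this is an informative negative result. Weight-adjusted plasma leptin, before exposure or 18 hours into withdrawal, is unlikely to be a useful standalone marker of this vulnerability index in these rats. Limits of about ±0.25 mean that a linear relationship accounts for at most roughly 6% of the variance remaining after adjustment. We have not excluded small associations, and we have not tested whether giving leptin or changing its signalling in the brain would alter cocaine taking.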